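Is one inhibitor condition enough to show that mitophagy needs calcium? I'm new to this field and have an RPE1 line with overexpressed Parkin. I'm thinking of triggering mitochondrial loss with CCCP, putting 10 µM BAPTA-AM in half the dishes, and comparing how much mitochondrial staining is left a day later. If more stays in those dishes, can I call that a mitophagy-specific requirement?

**Accepted answer:** No. That much BAPTA-AM substantially impairs autophagy overall in your line, and mitochondria could linger for that reason alone. Go down to 5 µM, where you still get some inhibition of clearance but no detectable drop in flux. Should you switch cells or concentration, first confirm that bafilomycin A1 raises lipidated LC3 as much with chelator as with vehicle. The gentler dose doesn't exclude a side effect unrelated to calcium. So use 5 µM, and pair it with a mitochondrial Ca²⁺ uniporter knockdown, imaged and checked for flux too.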